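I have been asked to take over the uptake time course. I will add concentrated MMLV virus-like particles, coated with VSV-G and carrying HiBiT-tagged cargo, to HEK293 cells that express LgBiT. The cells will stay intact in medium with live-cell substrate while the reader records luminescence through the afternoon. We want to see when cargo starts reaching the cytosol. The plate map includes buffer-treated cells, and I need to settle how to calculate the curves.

The light in this experiment arises when delivered HiBiT meets LgBiT inside a living cell and the assembled enzyme turns over substrate. Cells and substrate also give some baseline light, which my buffer-treated wells will follow over time.

Do I need anything more? I remember that concentrated MMLV/VSV-G particles give signal without any tag in the lytic HiBiT assay. If I were lysing these stocks to look for a scarce cargo, buffer would miss that contribution, and I would need untagged particles concentrated in the same way.

But my cells stay intact throughout. In live LgBiT-expressing HEK293 cells, untagged particles of this kind read near baseline. Nobody has identified the source of the lytic signal, and I do not need to know it to choose a baseline for this format. I just cannot use these curves to vouch for a later lytic measurement.

I will keep the plate map, subtract the mean of the buffer-treated wells at each time point, and plot the net luminescence to see when it rises.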